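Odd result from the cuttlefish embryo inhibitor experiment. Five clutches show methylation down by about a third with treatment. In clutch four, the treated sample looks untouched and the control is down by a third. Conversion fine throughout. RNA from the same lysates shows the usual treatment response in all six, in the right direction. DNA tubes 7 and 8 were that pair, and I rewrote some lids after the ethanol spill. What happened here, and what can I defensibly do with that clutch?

DNA tubes 7 and 8 were almost certainly swapped, probably when you rewrote the lids. The effect is the usual size but reversed, and the normal RNA response places the mix-up after the lysates were split. An index or sample sheet error would look the same, while a biological reversal is very unlikely.

You can defensibly relabel them if you have evidence of identity independent of the methylation result. I'd work in this order:

1. Check the sample sheet, index assignments and tubes. If you recorded distinct DNA concentrations before the spill, measuring them again may identify the pair.

2. Compare genotypes between the DNA and RNA reads. Each DNA sample should match the RNA from its own lysate. Use well-covered SNPs, excluding C/T and A/G variants, which avoids both conversion artefacts and the extensive RNA editing in cuttlefish. Try it on a trusted clutch first. It works well for single embryos or small pools, but large sibling pools may be indistinguishable.

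3. If that is inconclusive, re-extract from leftover lysate or reserved embryos with secure labels. Shallow sequencing should be enough to see a global drop of a third.

If the swap is confirmed, correct the metadata, leave the raw files untouched, and state the correction and evidence in the methods. If the original labels are confirmed instead, keep the clutch as labelled and report it as discordant.

If you can't settle it, exclude that pair from the methylation analysis for uncertain identity, and show the as-labelled and swapped versions as sensitivity analyses. Five consistent clutches still support the result, and all six can stay in the RNA analysis. Write down what you remember of the spill now, dated today, and use ethanol-resistant labels on both lids and sides next time.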